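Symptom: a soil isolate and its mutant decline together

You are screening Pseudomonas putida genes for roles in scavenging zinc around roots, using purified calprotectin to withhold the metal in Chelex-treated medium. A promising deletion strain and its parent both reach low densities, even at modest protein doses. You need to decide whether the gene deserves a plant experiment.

Most people first add a little zinc to improve growth. That eases the very shortage being tested, and may leave another untouched. Calprotectin also captures manganese, and when both strains lack it, the parent's zinc advantage can vanish.

**Remedy:** Rebuild the main 0–400 µg/mL series with 25 µM MnCl₂ final and no zinc supplement. Keep calcium, magnesium and iron supplied. Each 24 µg/mL of protein binds about 1 µM manganese, leaving roughly 8 µM spare at the top dose. Express growth at 10–12 hours relative to the same strain and medium without protein.

**Verification:** Include series with neither metal, 25 µM zinc, and both metals. An uptake mutant should lag on manganese alone and recover with zinc. Because excess zinc also occupies the protein's manganese site, follow up with 10–25 µM TPEN in rich medium, zinc rescue and complementation.

**Caution:** This remedy rests on limited evidence, and reports from different labs disagree. Test manganese tolerance, doses and reading time in your isolate first.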